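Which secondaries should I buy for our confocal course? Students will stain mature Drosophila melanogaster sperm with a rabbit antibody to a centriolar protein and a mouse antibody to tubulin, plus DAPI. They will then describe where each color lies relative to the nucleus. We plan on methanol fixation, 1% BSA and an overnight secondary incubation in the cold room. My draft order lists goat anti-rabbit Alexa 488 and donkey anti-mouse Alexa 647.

Goat and donkey conjugates are the standard purchase, but most of them put a spot at the nuclear base of mature fly sperm with no primary present. Your class could see two colors coincide at the centriole purely from background. This happens across dyes and target species, so reshuffling those is unreliable.

Buy chicken IgY or alpaca VHH secondaries for both channels, as they avoid that spot. Read the host field in the catalog, because a goat anti-chicken product is still IgG. Have students image each secondary alone on mature sperm, since spermatocytes and early spermatids can look misleadingly clean. Rehearse the full stain beforehand, with nonimmune IgG controls for the primaries, because these reagents' sensitivity here hasn't been established.

A student will probably ask why it happens. Something shared by many mammalian IgGs might bind near the centriole, or the sticking might reflect a preparation's dye load or aggregation. Your order is the same under either explanation, so replace both items with IgY or VHH versions.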